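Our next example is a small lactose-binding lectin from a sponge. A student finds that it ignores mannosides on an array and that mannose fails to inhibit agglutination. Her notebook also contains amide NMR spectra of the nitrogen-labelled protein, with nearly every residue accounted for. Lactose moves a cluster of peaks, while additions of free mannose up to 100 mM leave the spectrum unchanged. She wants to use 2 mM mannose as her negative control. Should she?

Yes, she should. When would we hesitate? If she had only the array and the red cells, mannose might be sitting in another pocket, anomeric hydroxyl inward, unseen by either test. But look at what went into her NMR tube. That was free mannose, and she was watching the whole protein. Filling a pocket anywhere should have moved or broadened some peaks, and nothing changed at fifty times her working concentration. So she runs lactose and mannose side by side at 2 mM and interprets the difference in the usual way.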